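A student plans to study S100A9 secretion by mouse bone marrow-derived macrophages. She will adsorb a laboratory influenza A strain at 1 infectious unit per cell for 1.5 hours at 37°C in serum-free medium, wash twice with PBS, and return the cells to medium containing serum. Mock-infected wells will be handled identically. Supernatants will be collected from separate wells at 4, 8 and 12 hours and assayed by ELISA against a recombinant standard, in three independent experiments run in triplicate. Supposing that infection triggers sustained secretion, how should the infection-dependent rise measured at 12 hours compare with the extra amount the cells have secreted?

Let's imagine we get the wrong number despite quiet mock wells and a good standard curve. The mocks cover serum withdrawal, washing and background release, but they can't reveal leakage from cells killed by the virus. S100A9 is cytosolic, and the ELISA can't tell how it got out.

How much rupture should we expect? At one infectious unit per cell, we infect at most about two thirds of the cells initially. Influenza generally spreads poorly in these macrophages, especially in serum without added trypsin. Some cells will be entering death pathways by 12 hours, but early apoptotic cells retain their contents, and extensive lysis is more typical of higher doses or longer incubations. Mature macrophages also hold far less S100A9 than neutrophils do. If roughly 5% extra cells ruptured, the culture's intracellular pool would need to be ten times the secreted amount to inflate our answer by half. That is possible with feeble secretion, but less likely with the sustained secretion we are supposing.

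Could we instead lose protein before collection? Some may bind to cells or be taken up, but serum limits adsorption to plastic and proteolysis, and separate wells mean that earlier sampling removes nothing.

We should therefore expect the infected-minus-mock rise at 12 hours to approximate the extra amount secreted, expressed against the recombinant standard, with perhaps a modest addition from leakage. Measuring lactate dehydrogenase in the same supernatants and S100A9 in a cell lysate would let her put a number on that addition.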